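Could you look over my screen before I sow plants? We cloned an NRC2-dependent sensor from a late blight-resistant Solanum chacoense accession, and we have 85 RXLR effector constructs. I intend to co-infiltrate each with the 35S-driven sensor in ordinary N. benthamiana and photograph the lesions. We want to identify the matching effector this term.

Sow nrc2/3/4 plants as well. Your sensor may activate N. benthamiana's helpers with no effector present, giving you 85 meaningless lesions, and swapping 35S for a milder promoter may not help.

Begin with the sensor by itself in both genotypes. A sensor that is quiet and functional in wild type needs no special treatment. Death confined to wild type points to the resident NRCs, and you should replace them as follows.

1. Put S. chacoense NRC2 under 35S and infiltrate it into the knockout with and without the sensor. Both spots must stay healthy. Donor helpers can misfire too, so try other donor NRCs if necessary.
2. Check that the helper supports death with a known compatible sensor and effector. Keep this mixture as your positive control.
3. Screen in the knockout, combining sensor, chosen helper and one effector per spot. Start at OD600 0.2 and photograph on day three, alongside sensor plus helper alone.
4. Repeat positives with an unrelated sensor and the same helper, expecting no lesion.

Before claiming resistance, test stable transformants by infection.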